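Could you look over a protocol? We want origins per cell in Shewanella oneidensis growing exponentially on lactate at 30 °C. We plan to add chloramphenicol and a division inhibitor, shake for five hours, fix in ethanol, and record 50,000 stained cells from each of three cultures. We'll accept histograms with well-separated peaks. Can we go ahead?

My concern is the gap between adding the inhibitor and fixing the cells. Disabling one process doesn't necessarily end the one you are measuring, and whatever forms afterwards gets credited to the sampling time. Protein chemists see this with SpyCatcher and SpyTag, two partners that bond permanently. Boiled samples seem able to continue coupling in storage, possibly because one partner refolds, and the gel then overstates the reaction.

In your flasks, any late initiation would become extra chromosomes and exaggerate the origin number. Those rounds would finish too, so the histograms would pass your test.

In E. coli, chloramphenicol shuts down translation very quickly but can let initiation outlast that in rifampicin, adding around a quarter to the count. Ongoing transcription is the probable reason. Results are mixed even there, so for Shewanella this is only a suspicion.

Split a pilot culture first. Give half rifampicin and half chloramphenicol, both with cephalexin, starting from the E. coli doses of 300, 200 and 36 µg/ml respectively. Confirm that division stops and the histograms settle, then look for more cells in the higher peaks with chloramphenicol. Adopt rifampicin plus cephalexin if it runs out cleanly, and label chloramphenicol values as upper bounds.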